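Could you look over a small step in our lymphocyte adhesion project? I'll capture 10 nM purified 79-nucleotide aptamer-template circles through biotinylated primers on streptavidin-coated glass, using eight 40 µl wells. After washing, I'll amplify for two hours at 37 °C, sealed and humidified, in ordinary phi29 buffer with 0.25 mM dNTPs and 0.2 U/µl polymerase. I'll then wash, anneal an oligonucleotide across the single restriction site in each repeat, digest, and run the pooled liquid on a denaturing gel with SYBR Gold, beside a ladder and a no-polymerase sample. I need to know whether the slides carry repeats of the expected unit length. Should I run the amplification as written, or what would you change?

A blank lane could reflect too little product rather than failed amplification, so yield comes first. Each well receives 0.4 pmol of circles. If only 1% are captured and extended by a conservative 20,000 nucleotides, the yield is 80 pmol of incorporated nucleotide, or about 26 ng per well. Eight wells give roughly 200 ng, so even a small portion of the pool should be visible with SYBR Gold.

Reagent exhaustion is the next candidate. Each well contains at least 10 nmol of dNTPs, enough for about 3 µg of DNA. Running out would therefore mean that abundant product had already formed. The polymerase concentration and two-hour incubation are ordinary, sealing and humidification control evaporation, and biotin-streptavidin attachment tolerates these conditions.

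A misleading band at 79 nucleotides could come from input circles cut during digestion. However, each circle supplies only one unit, against hundreds from amplification, and the no-polymerase sample reveals that background. Product made in solution could also mimic surface product, but washing before and after amplification removes unbound material. Nonspecific synthesis would not be expected to digest into a sharp band of the designed length.

Incomplete cutting would add bands at 158, 237 and higher multiples of 79 nucleotides. These would support the same repeat length rather than obscure it. The denaturing gel separates the short annealed oligonucleotide from the released units, and the ladder supplies the size comparison. Pooling conceals variation between wells, but uniformity is not the question being asked.

Run the amplification as written. A polymerase-dependent band near 79 nucleotides, with or without its multiples, will show with high confidence that the slides carry repeats of the expected unit length.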